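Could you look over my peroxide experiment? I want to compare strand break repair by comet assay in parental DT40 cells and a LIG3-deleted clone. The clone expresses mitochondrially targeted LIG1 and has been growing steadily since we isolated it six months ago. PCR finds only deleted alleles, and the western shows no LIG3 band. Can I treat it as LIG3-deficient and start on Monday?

Data like yours arise when months of division have diluted away all protein made before deletion. Blots can mislead just after induction, when activity collapses by days 2 to 3 but the band stays. Those experiments are timed by plasmid joining in whole-cell extracts, which mostly reflects LIG3. Your established, rescued clone has no such window to catch, so accept the PCR and blot and start Monday. Treat both lines together, include untreated samples, and compare comet tails during recovery. Labs have had mixed results with LIG3 loss, so check any difference in a second clone.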